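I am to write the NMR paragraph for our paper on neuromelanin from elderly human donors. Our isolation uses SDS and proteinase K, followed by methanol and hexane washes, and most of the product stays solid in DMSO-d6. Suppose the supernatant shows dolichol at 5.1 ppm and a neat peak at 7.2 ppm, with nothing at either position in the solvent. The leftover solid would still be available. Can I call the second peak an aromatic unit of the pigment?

An aromatic peak in a melanin sample is tempting, but I would be describing the whole solid from the small part that dissolves first. A minor soluble compound can dominate that part despite our washes. The clean solvent spectrum only rules out the solvent.

In preparations like ours, dolichol signals persist, while the 7.2 ppm peak disappears after two or three extractions. The evidence for that washout is thin, so I want to see how our own pellet behaves.

I will keep extract one and extract the leftover solid twice more in fresh DMSO-d6, matching volume, stirring time and acquisition. With an internal standard and a tissue-free procedural blank included, I will follow the ratio of the 7.2 to the 5.1 ppm integral. Since the claim rests on this peak, the first extract also gets HSQC and water-suppressed diffusion spectroscopy.

If the ratio falls, I can write "separable" but not "contaminant", since the compound might be a small melanic oligomer that runs out early. If it holds, I can write "persistent" but not "covalently bound". The aromatic assignment stays out of the draft until I have compared all three spectra.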